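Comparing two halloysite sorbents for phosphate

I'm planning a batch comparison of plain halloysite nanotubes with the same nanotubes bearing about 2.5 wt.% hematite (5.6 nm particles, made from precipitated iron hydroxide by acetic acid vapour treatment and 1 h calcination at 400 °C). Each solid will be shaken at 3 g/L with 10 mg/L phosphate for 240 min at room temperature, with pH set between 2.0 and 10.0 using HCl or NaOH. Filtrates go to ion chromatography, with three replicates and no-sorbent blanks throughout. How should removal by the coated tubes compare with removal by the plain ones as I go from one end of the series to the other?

Plain halloysite binds phosphate mainly at aluminol groups in its lumen and at its edges, while its silica exterior contributes little. Hematite adds Fe–OH sites that bind phosphate by ligand exchange. Your loading supplies 75 mg/L of hematite, or roughly 15 m² of surface per litre. At roughly 2 µmol/m², that could hold about 3 mg/L of phosphate if fully accessible, a useful share of your 10 mg/L.

Acid could strip some iron, but calcined hematite dissolves slowly in 0.01 M HCl at room temperature, so the coating should survive four hours. Uptake may dip at pH 2, where about half the phosphate is uncharged H₃PO₄. Towards pH 10, both solids become more negative and hydroxide competes for their sites.

Expect the coated tubes to remove more phosphate across most or all of the series. Both should perform best around pH 3 to 6, where the coating could add up to roughly 30 percentage points, and then decline, with the gap narrowing towards pH 10.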